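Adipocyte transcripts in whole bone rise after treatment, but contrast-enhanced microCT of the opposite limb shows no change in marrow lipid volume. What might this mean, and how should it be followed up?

My best bet is that expression has changed without extra lipid storage, since transcripts can rise within existing adipocytes or before new ones fill. Alternatively, loss of haematopoietic cells may have increased the adipocytes' share of the RNA, or attached fat may have contaminated the samples.

I would follow up in this order:

- Check reference gene stability and several markers, including Adipoq and Plin1. Adipoq also marks marrow stromal cells, and Fabp4 is expressed in endothelium and macrophages.
- Reanalyse the scans by region, because abundant distal fat can mask proximal changes. In osmium-stained mouse tibiae, especially after long storage or shipping, check cross-sections for proximal cortical ruptures, since escaped marrow can hide an increase despite good distal staining. Use only intact bones for proximal and total fat.
- Count and size adipocytes on perilipin-stained sections, which reveal cells too small for microCT, and assess marrow cellularity alongside.

More small adipocytes would justify a later imaging time point. If histology is unchanged, measure expression in sorted stromal cells and isolated adipocytes.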